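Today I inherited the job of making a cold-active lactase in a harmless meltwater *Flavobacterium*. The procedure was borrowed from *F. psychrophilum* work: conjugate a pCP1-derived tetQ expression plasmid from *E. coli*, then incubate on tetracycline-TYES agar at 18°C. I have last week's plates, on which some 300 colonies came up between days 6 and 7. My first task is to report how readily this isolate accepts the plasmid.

Would those colonies have appeared anyway? With *F. psychrophilum*, hundreds of recipients can emerge on these plates that late, even from plasmid-free matings, so I have no evidence of transfer yet.

My isolate may behave differently. I'll run matched matings with and without plasmid in the donor. If both give colonies, I'll check gentamicin sensitivity, trade the tetQ coding sequence for aac(6′)-aph(2″), and try 10 µg/mL gentamicin. I'm looking for growth in 3–4 days beside a colony-free control. My report will wait until purified colonies give me the plasmid back.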